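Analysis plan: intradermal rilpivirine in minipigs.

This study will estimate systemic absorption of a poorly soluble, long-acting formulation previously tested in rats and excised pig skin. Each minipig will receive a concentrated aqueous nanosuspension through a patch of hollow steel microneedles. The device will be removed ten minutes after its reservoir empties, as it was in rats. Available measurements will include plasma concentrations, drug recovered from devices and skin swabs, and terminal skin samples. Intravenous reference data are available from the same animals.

The rat removal schedule will be retained. Wear time needs separate investigation when solid tips made largely of poorly soluble drug must hydrate and detach in the skin. That process can take days in a live minipig, so early removal can carry away nearly the whole dose. Here the drug enters as a liquid suspension through steel needles, and transfer is finished when the reservoir empties. Additional wear-time arms would use animals without informing the dose estimate.

1. The administered dose will be calculated as the amount loaded minus the amounts recovered from the device and surface swabs. Leaks, blockages and incomplete emptying will be recorded for each animal.

2. Plasma will be analyzed before dosing, at close intervals on the first day, daily through the first week and weekly thereafter. Calculations will use actual sampling times.

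3. Peak concentration, time to peak and the last quantifiable time will be read from each profile. The area under the concentration curve, or AUC, will be obtained by the trapezoidal method. It will be extrapolated to infinity only where the terminal slope is well defined.

4. The primary outcome will be F = (intradermal AUC / administered dose) / (intravenous AUC / intravenous dose), using each animal's own reference curve. This assumes linear kinetics and similar clearance on both occasions. The fraction of the loaded dose absorbed will also be reported to describe overall device efficiency.

5. Deconvolution against the intravenous profile will describe absorption over time. Duration of exposure will be taken from the minipig data, since release from a depot may differ between species.

6. Application-site skin will be assayed at termination. If appreciable drug remains, the result will be described as absorption up to the final sample.

7. Individual values will be listed alongside geometric means and ranges. Summaries will be presented with and without any animals affected by a documented device failure.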